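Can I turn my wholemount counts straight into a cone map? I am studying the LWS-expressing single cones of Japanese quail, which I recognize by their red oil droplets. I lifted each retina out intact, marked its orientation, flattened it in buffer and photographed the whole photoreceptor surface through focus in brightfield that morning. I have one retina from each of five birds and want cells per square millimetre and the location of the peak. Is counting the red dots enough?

Images like yours arise because bird cones contain oil droplets that are naturally coloured by carotenoids. Each LWS single cone has one red droplet, so the tissue arrives with its own marker, and one red dot represents one of your cells.

Counting marked cells can go wrong when the marker has been produced by wholemount in situ hybridization. That lengthy treatment seems to remove photoreceptors, which lowers densities and can move the peak. In that situation, you would identify the cone type with the probe and count it in an unhybridized retina. Yours went from the eye into buffer and under the microscope, so they never met that treatment. Counting the red dots is enough, and you can proceed in the ordinary way.

1. Calibrate the image scale, outline each retina and note the orientation mark. Exclude the base of the pecten, where there are no photoreceptors.

2. Place a regular grid from a random starting point, spaced to give around 200 sites.

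3. At each site, work through the focal planes and count red droplets in an unbiased frame. Include those touching the acceptance lines and reject those touching the forbidden lines.

4. Divide the count by the frame's area in mm². For a frame 50 µm on each side, divide by 0.0025.

5. Check that the coefficient of error is below 0.1, adding sites if necessary, and use a finer grid around the densest region.

6. Smooth with a Gaussian kernel matched to the spacing of your grid, and read off the maximum and its position.

7. Align the five maps by their orientation marks and report the variation among birds.

Describe the result as the density of LWS single cones, as you did in your question, since avian double cones also express LWS. The values need no adjustment for hybridization loss, and you do not need the other eyes.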